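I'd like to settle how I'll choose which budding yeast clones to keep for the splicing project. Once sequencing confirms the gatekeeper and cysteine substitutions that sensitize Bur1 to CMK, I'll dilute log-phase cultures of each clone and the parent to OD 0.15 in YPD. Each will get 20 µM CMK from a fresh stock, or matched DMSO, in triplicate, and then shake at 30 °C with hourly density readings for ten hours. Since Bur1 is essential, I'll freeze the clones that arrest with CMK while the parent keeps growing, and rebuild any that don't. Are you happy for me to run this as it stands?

The selection assumes that a correctly built clone will stay arrested for hours. Sequencing settles whether the substitutions are present, the parent controls for general CMK toxicity, and matched DMSO covers both the solvent and any slow growth caused by the allele. A fresh stock rules out decay in storage.

That leaves what happens to the drug after it enters the flask. CMK is a chloromethyl ketone, an electrophile, and YPD is full of peptides and other potential nucleophiles. The cells add glutathione and efflux pumps, and their capacity to remove drug grows with the culture. I cannot give its lifetime here, but I would not assume that one dose stays effective for ten hours at 30 °C.

Does covalent binding make that irrelevant? It permanently disables only the Bur1 molecules it has reached. The cells keep making new kinase, which stays active once free CMK has fallen far enough. A modest recovery of activity may support growth, and existing phosphorylated substrates and transcripts could carry the cells through the gap. Bur1 being essential tells me what permanent loss does, but much less about a temporary interruption.

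A properly sensitized clone could therefore show a brief lag or mild slowing, barely resolved by hourly readings, and then grow much like the parent, though results on such recovery in liquid differ between labs. All three replicates would agree, and rebuilding would reproduce the same result. Demanding arrest might even favour clones with an additional defect.

I would not run this as the deciding test, because I think there is a substantial risk of discarding good clones. Freeze all the sequence-confirmed ones. Then choose among them by blotting for loss of a Bur1-dependent phosphorylation, such as that on the Spt5 C-terminal repeats, about ten to twenty minutes after CMK, alongside the parent and DMSO controls. Include later samples in that blot to learn how long inhibition lasts for the splicing experiments.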